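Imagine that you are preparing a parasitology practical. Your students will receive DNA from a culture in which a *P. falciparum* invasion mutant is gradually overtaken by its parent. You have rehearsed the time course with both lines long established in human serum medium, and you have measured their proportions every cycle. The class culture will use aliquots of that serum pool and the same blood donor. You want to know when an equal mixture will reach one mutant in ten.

Most of you would fit a line to the rehearsal data, and you would be right. Ligand costs can differ sharply between serum and AlbuMAX, so a general claim about fitness requires both media, with the lines adapted beforehand. Here, though, the rehearsal and the class share one serum pool, and you are predicting nothing beyond it.

So plot the natural log of mutant over parent against cycle, and call the negative slope s. The odds fall from 1:1 to 1:9 in ln(9)/s cycles. Allow two days per cycle, and schedule your harvest.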